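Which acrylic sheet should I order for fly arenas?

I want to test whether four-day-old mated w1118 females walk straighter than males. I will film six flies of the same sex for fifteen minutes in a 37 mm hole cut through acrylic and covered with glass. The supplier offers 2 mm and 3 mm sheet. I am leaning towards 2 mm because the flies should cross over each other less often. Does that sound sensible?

Order the 3 mm sheet, and confirm that the assembled arena has 3 mm of clear height for both sexes. Flies like yours can walk under 2 mm, but they walk less straight, which is the very thing you are measuring. Across locomotion as a whole, females shift around one and a half times as far as males relative to their usual variability. Your choice of sheet could thus change the sex gap. Body size might be responsible, but that is unproven, so don't count on picking small females to fix it.

You can live with the extra crossings. Keep genotype and treatment uniform within each group, average straightness over its six flies, and use that video as a single data point. Mixed-up labels do little to such a mean. You lose per-fly results, and any partner-specific scores will need spot-checking.

Finally, whole-arena summaries can miss changes in male spacing and central moving time. Draw a circle of radius 15.5 mm about the arena's midpoint and report the areas inside and outside it separately.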